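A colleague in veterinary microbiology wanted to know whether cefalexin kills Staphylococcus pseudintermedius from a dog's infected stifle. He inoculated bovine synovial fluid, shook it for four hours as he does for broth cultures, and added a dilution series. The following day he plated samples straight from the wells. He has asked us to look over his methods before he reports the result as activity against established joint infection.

The main gap is that he does not know what size of aggregate he treated. Infected joint fluid can carry microscopic aggregates or visible clumps, and drug efficacy may differ between them. S. aureus takes around 6 hours to reach 5–30 µm in shaken fluid and around 9 to clump visibly. Those times are inconsistent across laboratories and may not transfer to his species, so he must check them. We recommend the following repeat.

First, he should select sizes from fresh or fixed canine aspirate, looking over the entire sample for clumps before measuring widest spans with SYTO 9 and confocal microscopy. Otherwise, 5–30 µm is a tentative microscopic target, supported by little clinical evidence.

Next, he should rehearse with his actual isolate, fluid lot and vessel, using 10^5 CFU/ml, 37°C and 200 rpm. Images taken before, at and after 6 hours will show whether and when each size develops.

Those sizes then decide when he doses, however good or poor the killing proves. One culture is ready when most cells are in microscopic aggregates, and needs restarting with a shorter incubation if clumps show. The other is ready when clumps are visible. Both receive an equal volume of double-strength cefalexin in synovial fluid.

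Direct plating also undercounts aggregated cells. At dosing, he should give parallel wells 5 minutes in a sonic bath and 30 minutes with 100 µg/ml proteinase K at 37°C, checking separation by Gram stain and counts against a resazurin standard curve. That load sets the inocula for a broth comparison and for synovial fluid dosed immediately, which represents prophylaxis.

Finally, after 24 hours of exposure, he should spin the plates, read MICs, disperse again and plate to locate 99.9% killing relative to the load at dosing. His conclusion should cover only free-floating bacteria, at the sizes he has tested.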